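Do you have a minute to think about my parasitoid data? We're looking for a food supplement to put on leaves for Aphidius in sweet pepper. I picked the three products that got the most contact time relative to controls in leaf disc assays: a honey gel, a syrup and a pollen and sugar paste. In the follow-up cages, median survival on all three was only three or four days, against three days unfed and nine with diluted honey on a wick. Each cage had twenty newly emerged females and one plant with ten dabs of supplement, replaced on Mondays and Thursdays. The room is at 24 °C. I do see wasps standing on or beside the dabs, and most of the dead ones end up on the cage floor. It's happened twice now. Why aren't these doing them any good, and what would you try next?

My best bet is that the dabs are drying into something the wasps can't drink. Aphidius takes liquids, and small sugary deposits can skin over or become very viscous within hours, let alone three or four days. Survival matching the unfed controls, with bodies on the floor, fits starvation better than sticking or acute toxicity. Your screen may also have misled you, since long contact can mean a wasp is struggling to feed.

The next possibility is that the products are unsuitable even when fresh, because they are too thick or supply little usable sugar. Check the labels for thickeners and preservatives. Failure to find the dabs is less likely, given where you see the wasps.

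For a quick check, offer individual females, given only water overnight, a fresh dab, a dab aged for one or three days in your room, or diluted honey. Watch about ten per treatment under the microscope for abdominal swelling, then offer each diluted honey. Prolonged drinking suggests she got little from the dab. A little blue food dye, mixed in beforehand, lets you confirm intake by squashing the wasps.

Then compare survival on each product as your current dabs, as fresh daily dabs, and diluted to roughly 20 to 30% sugar on a wick. Use at least four small cages per treatment, keep the honey and unfed controls, and give every cage a separate water wick, since your honey control also supplied water. If water alone rescues the current dabs, thirst was the main problem. If daily dabs work, it's ageing, so try larger drops or a humectant such as 5 to 10% glycerol, checking that the wasps tolerate it. If only the wick works, the product needs to be thinner, and if that fails too, drop it.

Should nothing stay drinkable on leaves, fall back on small wick feeders of sucrose solution in the canopy. I'd rank future candidates by survival on aged deposits.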